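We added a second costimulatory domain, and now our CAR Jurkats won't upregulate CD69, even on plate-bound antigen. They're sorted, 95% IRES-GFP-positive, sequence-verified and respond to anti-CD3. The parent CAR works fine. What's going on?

Most likely the new CAR isn't on the surface. IRES-GFP is translated separately, so it reports the transcript even if the CAR is retained or degraded, and anti-CD3 only shows that downstream signaling is intact.

Stain parent and new CAR side by side with labeled antigen or an anti-linker or anti-tag antibody, both intact and permeabilized. Signal only inside means retention, while little anywhere suggests degradation or poor translation. A reducing anti-CD3 zeta blot will show whether the protein is full length, with endogenous zeta at about 16 kDa as a control. If you sequenced only the plasmid, also PCR across the integrated CAR, since repeated sequences can recombine during reverse transcription and leave GFP intact. Codon-diversifying the repeats fixes that.

If surface expression is poor, restore the parent's exact transmembrane and adjacent sequence, then try swapping the domain order. CD28 transmembrane followed by CD28, 4-1BB and zeta is a well-established arrangement.

If surface levels match the parent, the insertion may have compromised zeta signaling by moving it farther from the membrane, so trim or reorder the domains. Check unstimulated CD69 too, because tonic signaling can raise the baseline enough to hide induction. Should redesign fail, keep the parent CAR and supply the second signal separately, for example as 4-1BBL.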